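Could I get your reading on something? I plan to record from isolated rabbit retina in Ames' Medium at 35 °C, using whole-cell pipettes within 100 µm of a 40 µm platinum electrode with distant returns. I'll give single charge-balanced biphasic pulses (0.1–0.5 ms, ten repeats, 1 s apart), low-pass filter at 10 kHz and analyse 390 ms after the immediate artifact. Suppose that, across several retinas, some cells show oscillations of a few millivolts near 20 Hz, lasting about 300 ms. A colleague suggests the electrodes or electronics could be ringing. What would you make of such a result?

Let's put the timescales on the board. A 20 Hz oscillation has a 50 ms period, so 300 ms gives us about six cycles, following a pulse lasting only a fraction of a millisecond. For ringing to explain that, something must store energy and exchange it back and forth at that slow rate.

What could do it? The platinum interface behaves mainly as a capacitance with resistive leakage. It can leave a polarisation tail, even after a balanced pulse, but that tail decays without repeated oscillation. A 10 kHz filter can ring, but near its cutoff, about 500 times faster than our signal, and it settles in roughly a millisecond or less. Overcompensated pipette capacitance also rings at high frequency, while amplifier recovery from saturation usually gives a drifting baseline. We would need an unusual fault to obtain six slow cycles, and we would expect it to follow the equipment and settings rather than appear in only some cells across several retinas.

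Now let's look at the tissue. A brief pulse can excite bipolar and amacrine cells as well as ganglion cells. Reciprocal synapses, gap junctions and voltage-gated conductances provide feedback over tens of milliseconds, and can sustain activity for hundreds. A few millivolts at 20 Hz is reasonable for warm retina, as is variation between cell types.

Could we be catching spontaneous oscillation instead? We can compare the sweeps with their prestimulus baselines. Activity that starts after each pulse and dies away well before the next would make that explanation unlikely.

I would read this as an evoked neuronal response, most likely from the retinal network, with ringing a very poor explanation. Repeating the pulse with the pipette just off the cell would give your colleague a quick confirmation. Synaptic blockers would address the more open question of whether the rhythm comes from the circuit or the recorded cell's own membrane.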